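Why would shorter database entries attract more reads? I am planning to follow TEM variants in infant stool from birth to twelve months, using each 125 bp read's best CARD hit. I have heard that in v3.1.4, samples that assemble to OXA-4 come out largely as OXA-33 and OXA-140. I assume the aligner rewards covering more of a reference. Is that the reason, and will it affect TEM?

Those entries are truncated copies of OXA-4, so reads inside them tie with it, and keeping one hit splits the gene among names. Your explanation for their winning is only a guess, and TEM needs its own inspection.

Align the TEM references, trace short entries to complete alleles, and assemble each sample for confirmation. Tracing by itself might mislead, so try merging only if simulated 125 bp reads from the candidate produce the short labels and its relatives' reads don't. Wherever neither a complete gene nor distinguishing reads support a variant, track TEM as a family.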